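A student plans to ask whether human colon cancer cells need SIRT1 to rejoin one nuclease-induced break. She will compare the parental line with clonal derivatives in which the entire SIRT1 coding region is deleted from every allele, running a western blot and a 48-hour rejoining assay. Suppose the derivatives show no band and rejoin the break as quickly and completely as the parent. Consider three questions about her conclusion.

1. What would most people do first? They would compare the curves and read the match as showing that SIRT1 is dispensable.

2. When does that reasoning fail? It is unsafe after knockdown. In human cancer cells, a strong knockdown by western can leave substantial SIRT1 ChIP signal at an induced break. Her clones have no coding sequence, so no cell makes any SIRT1 to recruit.

3. What should she report? She should report that these cells rejoin the break without needing SIRT1, within her assay's sensitivity.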